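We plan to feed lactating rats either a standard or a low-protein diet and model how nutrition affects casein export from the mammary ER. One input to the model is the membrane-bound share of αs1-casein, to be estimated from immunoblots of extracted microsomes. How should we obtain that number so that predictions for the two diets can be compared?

Let b be the bound share and r the fraction of free casein surviving extraction. Assuming that bound protein is fully recovered, the measured share is

m = b + r(1 − b).

When b is small, even a small r contributes much of m. Any dietary change in r would also enter the model as altered binding. We therefore need r near zero.

Carbonate leaves a little luminal β-casein in these organelles, even with saponin, and flotation can carry it along. Neither step justifies setting r to zero.

For fuller clearance, extract 100 µg of protein in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin, with protease inhibitors, for 30 minutes at 4°C. Sediment at 110,000 g for an hour, wash, and float through sucrose.

For each diet, verify that calnexin floats and that β-casein and protein disulfide isomerase are both released. Then enter floated αs1-casein divided by input as the likely bound share.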